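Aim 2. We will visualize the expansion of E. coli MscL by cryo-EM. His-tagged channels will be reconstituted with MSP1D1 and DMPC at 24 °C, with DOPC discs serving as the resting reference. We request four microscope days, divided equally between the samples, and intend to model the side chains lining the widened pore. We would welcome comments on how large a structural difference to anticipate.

Review: This aim carries a rule across a large change of scale, from open expanses of material to a fragment held in a ring. Such transfers are risky because most molecules in the fragment feel an edge, and the fragment cannot spread or contract at will.

The rule in question is that thin bilayers favor flat channels, and the ring is MSP1D1. Under these conditions you should anticipate essentially no difference, as MscL remains closed in both proposed lipids. Four days would buy two resting structures.

Please rebuild the aim around DSPC. Despite forming thicker bulk bilayers, it shifts MscL into expanded states when discs are assembled far below its melting point of roughly 55 °C. Present tension from underfilling only as a possible explanation. Cold alone is insufficient, since DMPC gives closed channels even after detergent removal at 4 °C.

Specify approximately 1:1:80 channel, scaffold and DSPC, a 40-minute incubation at room temperature, and adsorbent beads overnight at 4 °C. Expect the pore to widen from about 2 to 8 Å, well short of fully open, and promise helix positions only. Keep the DOPC reference, and make the microscope request conditional on a DEER screen in which the DSPC ensemble repeatedly lies further from the closed model.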